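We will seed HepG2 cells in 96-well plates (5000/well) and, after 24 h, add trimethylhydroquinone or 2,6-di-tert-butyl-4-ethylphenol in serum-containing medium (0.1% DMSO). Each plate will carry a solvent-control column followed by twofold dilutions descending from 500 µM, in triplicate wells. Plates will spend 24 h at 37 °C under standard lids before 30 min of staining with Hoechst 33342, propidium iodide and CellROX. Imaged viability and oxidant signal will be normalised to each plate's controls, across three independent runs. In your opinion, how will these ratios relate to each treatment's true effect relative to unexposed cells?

Let's start with what a lidded plate assumes. The format suits stable, nonvolatile compounds that stay in their wells, because all the wells share the air beneath the lid. Do ours qualify?

The di-tert-butyl phenol is hydrophobic, has a shielded hydroxyl and can escape appreciably from water over a day at 37 °C. Serum binding will slow that loss without stopping it. Trimethylhydroquinone looks less mobile, but in aerated medium it readily oxidises to trimethylbenzoquinone, which is volatile and can redox-cycle and react with thiols. So we can lose material from dosed wells and deliver an active product to their neighbours.

Would enough move to matter? Our controls sit beside the 500 µM wells. Transfer of just a few percent would give roughly 10–20 µM, a plausible concentration for quinone stress, with 24 hours to act. We would then divide every result by an exposed control. For illustration, if control viability falls to 70%, a treatment leaving 50% reads as 71%. If control oxidant signal doubles, a fourfold rise reads as twofold. Three runs with this layout would repeat the bias.

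We should therefore expect the ratios to understate toxicity and oxidant induction at active doses, most clearly for trimethylhydroquinone. Distant low-dose wells may even show viability above 100% and oxidant ratios below one. The size of the bias needs measuring, so we should seal the wells with non-breathable film, separate the compounds and compare the on-plate controls with a separately housed vehicle-only plate.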